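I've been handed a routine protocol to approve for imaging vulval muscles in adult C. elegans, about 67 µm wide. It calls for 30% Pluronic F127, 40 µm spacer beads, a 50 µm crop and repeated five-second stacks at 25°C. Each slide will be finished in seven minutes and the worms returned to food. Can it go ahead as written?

The usual objection would be starvation on the slide, but seven minutes is too short to worry me. What catches my eye is that restraint rests on one clearance value. Confined movement can change steeply over a small range of gaps. Fruit flies walk differently under a lid just one millimetre lower, even while they remain free to move.

My lid is the coverslip, and if it grips too lightly, the muscles could leave the crop within a few stacks, wasting the recording.

With 40 µm beads, adults can still shift about 24 µm per stack, compared with about 120 µm uncompressed. Holding them to 1–2 µm takes flattening to half their width or slightly less, which is well tolerated this briefly. I'll specify 30 µm beads, with the coverslip pressed evenly onto one layer. Other labs' results are mixed, so I'll track a mid-body landmark in several animals before approving the crop.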